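It is tempting to read unchanged KIM-1, an injury marker released by kidney cells in chips, as proof that a compound is harmless. Cells can die without releasing more of it, even when a control toxicant works, possibly because the compound impairs shedding.

Likewise, T cells can recognise normal tissue and discharge their killing granules while making almost no TNFα, a cytokine that probably needs stronger stimulation. A screen using only TNFα would pass them as safe. In each case, the signal requires more than the event being sought.

**Exercise**

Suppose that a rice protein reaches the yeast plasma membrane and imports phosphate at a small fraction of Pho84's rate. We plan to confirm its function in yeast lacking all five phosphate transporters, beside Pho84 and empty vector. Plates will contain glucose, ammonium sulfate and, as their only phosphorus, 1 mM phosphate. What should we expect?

**Solution**

Transport is being judged by a consequence that takes a lot of transport, and tests with an added hurdle miss whatever cannot clear it. Colonies stand in for KIM-1 or TNFα, while Pho84, like the control toxicant, shows only that some positives register. The rice strain may well resemble empty vector, probably because its uptake cannot support a whole cell. We would wrongly doubt a working protein.

Here the hurdle itself can be lowered. Sustain the mutant with 1 mM glycerol-3-phosphate in preculture, wash, and starve for four hours. Then use matched plates with and without 1 mM glycerol-3-phosphate, at 0, 0.1, 1 and 10 mM phosphate. By about day three, expect every strain to grow with the supplement. The rice strain may now outgrow empty vector, which suggests transport provided the advantage disappears at zero phosphate.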